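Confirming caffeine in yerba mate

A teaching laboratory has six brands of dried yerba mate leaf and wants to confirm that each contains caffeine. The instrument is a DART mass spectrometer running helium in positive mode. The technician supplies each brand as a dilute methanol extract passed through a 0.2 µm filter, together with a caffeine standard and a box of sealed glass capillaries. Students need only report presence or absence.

Run the extracts on the glass capillaries in the ordinary way. Dip a sealed end into the solution, let the thin film dry, and pass it through the helium stream at a consistent position. Begin with a capillary dipped in clean methanol, then use the standard to find a gas temperature that gives a clear protonated caffeine ion near m/z 195.088. Measure each brand in triplicate on fresh capillaries, and confirm that a blank returns to background between brands.

Plant material needs more care when the leaf itself enters the stream. A dry piece held in forceps can scorch and shed fragments into the inlet, much as loose powder does, and those fragments can contribute ions to later spectra. Such samples are run inside a folded filter-paper cone, which holds the solids back.

Here, filtration has already removed the leaf particles, and drying the film leaves no droplet to blow away. A cone would have nothing to retain and could cost some sensitivity. Report a positive screen wherever the ion matches the standard and stands clearly above the solvent blank.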